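Within hours of losing tryptophan from their medium, Chlamydia switch on the genes for making it. Yet another starvation response, loss of the downstream part of a particular transcript, appears only with harsher treatment. It probably needs a more severe shortage, so the first response cannot vouch for the test.

Physiologists meet something similar in rat lymph vessels. A small pressure difference usually damps the pumping of short segments but rarely that of healthy long ones, whose resistance probably weakens the flow too much. In each case, a setting adequate for one response conceals another.

Consider this request to our editing facility.

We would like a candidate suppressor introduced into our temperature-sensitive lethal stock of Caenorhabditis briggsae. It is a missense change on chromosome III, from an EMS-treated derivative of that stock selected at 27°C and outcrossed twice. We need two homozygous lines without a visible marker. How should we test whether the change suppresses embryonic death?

The tempting choice is to inherit the screen's conditions, but those are proven only for its winner, and a lesser response may never reach detection. Your isolate resembles the easily induced genes or the short vessel. The edited lines may lack variants that helped it survive, so their embryos could function better than the parent's and still die at 27°C. You would then dismiss the right gene.

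The resemblance is one of thresholds only, and here you should soften the challenge. In C. elegans, a recreated suppressor can be nearly silent at the screening temperature and evident half a degree below it. That evidence is limited, so check the range in your species.

We recommend cooling the parent in 0.5°C steps until some embryos hatch. Fix that series, then score both lines beside parent and isolate at every step, with a thermometer at the plates. Order a reversion in the isolate too. Keep the candidate if either reversion weakens rescue or the edit improves hatching at a milder temperature.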